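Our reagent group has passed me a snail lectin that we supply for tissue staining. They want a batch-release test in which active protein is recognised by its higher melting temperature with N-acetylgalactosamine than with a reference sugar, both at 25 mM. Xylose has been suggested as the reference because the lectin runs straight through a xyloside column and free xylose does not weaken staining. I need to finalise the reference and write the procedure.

Before adopting xylose, I need to know whether it binds in solution. The column presents it attached through the anomeric carbon, and staining reports only on sites that grip tissue glycans. Both would overlook a separate pocket enclosing the anomeric hydroxyl. Xylose bound there could stabilise my reference sample and make good batches fail. I can't say how likely that is without testing.

I will run titration calorimetry with xylose, N-acetylgalactosamine and a few alternatives, beginning with 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in matched buffer. After subtracting dilution heats, I will fit Kd at several fixed stoichiometries, raising concentrations if saturation is poor. Flat runs need repeating at another temperature. If xylose binds, persistence with saturating N-acetylgalactosamine in cell and syringe would indicate independent sites.

My choice depends on occupancy, 25/(Kd + 25) with Kd in mM. Even a Kd of 100 mM fills a fifth of the sites, so I will lower the working concentration or change sugars if necessary.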